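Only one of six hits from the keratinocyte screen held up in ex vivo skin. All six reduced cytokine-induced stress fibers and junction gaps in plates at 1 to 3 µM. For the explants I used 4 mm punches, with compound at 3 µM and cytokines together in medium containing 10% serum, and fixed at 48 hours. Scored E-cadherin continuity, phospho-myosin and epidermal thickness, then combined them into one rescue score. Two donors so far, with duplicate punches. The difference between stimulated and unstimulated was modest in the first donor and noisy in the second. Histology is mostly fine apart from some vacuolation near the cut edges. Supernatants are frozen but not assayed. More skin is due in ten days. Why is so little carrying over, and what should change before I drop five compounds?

Don't drop them yet. Your assay probably can't distinguish rescue from failure, so the one hit is provisional too.

1. The combined score may hide rescue. Psoriasis-like cytokines can raise phospho-myosin in monolayers yet lower it in stratified epidermis. If yours do, counting lower phospho-myosin as rescue shrinks your window and penalises compounds that restore it. Rescore each measure separately, blind and within donor, excluding the damaged edges, and let your controls set the direction. Rank on E-cadherin continuity, since junction damage occurs in both models. Thickness is unlikely to help much at 48 hours.
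2. Stimulation may be weak. Assay the frozen supernatants now for IL-8 or another marker suited to your cytokines, plus LDH. Weak induction points to the stimulus, while strong induction points to your tissue readouts.
3. Exposure may be too low, because serum binds compounds and tissue limits access. Repeat the plate assay in 10% serum this week. For explants, use low serum or serum-free medium, pretreat for 2 to 4 hours, and test 3 and 10 µM, adding 30 if tolerated.

With the new skin, prioritise establishing the window. Use 6 mm punches with trimmed dermis at the air-liquid interface, ideally four per condition, comparing two cytokine doses at about 6 and 24 hours, plus 48 for junction loss. Include vehicle, and try the ROCK2 inhibitor KD025 at 20 µM as a junction rescue control. Y-27632 checks the phospho-myosin stain but can itself disrupt junctions.

If skin is scarce, rank the compounds in reconstructed epidermis first. Drop one only when it engages its target yet fails in about three responsive donors.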